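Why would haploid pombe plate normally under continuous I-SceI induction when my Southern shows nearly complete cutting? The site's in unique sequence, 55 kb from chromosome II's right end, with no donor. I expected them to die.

Most likely they lose the chromosome tip, which is dispensable. Even from unique sequence, degradation can run inward to a repeat (here probably a DUF999 gene) that recombines with a copy near another telomere to supply a new end. That removes the site and can rescue nearly every cell, so survival here doesn't report cutting.

Test about ten induced colonies by PCR across the site, distally and at intervals for tens of kilobases inward, using unique primers checked against the other chromosome ends. Distal loss supports truncation, and sequencing the junction distinguishes recombination from telomere addition. If both sides remain, sequence the site: an indel means end joining, while an intact site suggests lost expression or repeated accurate repair.

Reprobing your Southern should also help, but probe inward of the repeat, as sequence beside the cut may be gone.

If you want lethality, move the site inward of essential genes (lys1, for example), checking their positions in PomBase. Otherwise, score loss of a distal marker, validated against your Southern.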